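A step chosen to perform one reaction may perform others, leaving products that pass for the real contents of a sample.

Crystallographers fuse peptides to the protein 14-3-3 and use a kinase to phosphorylate the motif that should bind it. The kinase probably can modify a linker serine too. The linker may then lie backwards in the binding groove, where a blurry map makes it look like the motif.

Enzymologists routinely give iron-dependent oxygenases extra iron. If the product contains an oxygen–oxygen bond, free iron probably breaks it, and an isomer of identical mass appears in its place. In both cases, the procedure supplies a convincing impostor.

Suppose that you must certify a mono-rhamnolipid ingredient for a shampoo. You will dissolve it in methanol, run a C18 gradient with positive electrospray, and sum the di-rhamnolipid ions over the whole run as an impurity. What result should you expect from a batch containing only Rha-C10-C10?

Here too, a susceptible molecule meets reactive conditions before anyone identifies it.

| Part | Fusion protein | Oxygenase | Ingredient |
|---|---|---|---|
| Active agent | Kinase | Free iron | Ion source |
| Vulnerable group | Linker serine | Peroxide | Sugar linkage |
| Impostor | Bound linker | Isomer | Di-rhamnolipid ion |

The impurity may read above zero, and a good batch could be rejected. Unlike the other impostors, this one arises after separation, so retention time can expose it.

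It is a particular fact about electrospray that it can apparently add rhamnose as well as remove it, probably by attaching released sugar to intact molecules. Overlay the sodium adducts at m/z 527.3191 and 673.3770. Genuine di-rhamnolipid normally elutes earlier, which you should confirm with a standard. Inject pure mono-rhamnolipid at the batch's concentration to see whether your source makes the heavier ion. Count a separate di-rhamnolipid peak as impurity, but list a weak signal exactly beneath the mono-rhamnolipid as a suspected artifact, without assuming that it is the parent.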